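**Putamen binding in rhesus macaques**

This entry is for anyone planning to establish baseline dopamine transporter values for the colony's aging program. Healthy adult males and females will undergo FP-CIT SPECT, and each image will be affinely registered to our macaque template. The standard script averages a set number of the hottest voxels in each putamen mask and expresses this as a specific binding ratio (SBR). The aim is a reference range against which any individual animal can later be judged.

1. **Record each animal's volume factor.** Calculate DET = |det(A[:3,:3])|, with A mapping native to template millimeters, so that smaller heads have larger DET. In adult human scans, a fixed count gives smaller heads higher SBR, which is a reason to look for the same trend before pooling our animals.

2. **Calculate SBR twice.** Use the standard count N₀, and then round(N₀ × DET^0.6). The exponent comes from human imaging and is unproven in macaques, so it is the first thing to try.

3. **Regress both versions on DET, including age and sex.** Use healthy animals only, so that disease cannot distort the slope.

4. **Choose from the result.** If a positive slope shrinks and the spread narrows, adopt the scaled count. If there was no slope, or scaling turns it negative, retain N₀. If most of the slope remains and you have many healthy scans, adjust fixed-count values as SBR − μ × (DET − mean DET), using those scans' slope μ and mean.

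5. **Build the reference range with the chosen version.** The versions give different values, so process every later scan in that same way.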